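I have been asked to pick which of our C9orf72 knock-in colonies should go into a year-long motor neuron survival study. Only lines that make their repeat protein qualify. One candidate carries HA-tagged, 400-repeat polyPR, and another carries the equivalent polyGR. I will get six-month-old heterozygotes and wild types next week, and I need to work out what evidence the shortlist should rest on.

Staining for HA and dropping blank lines is the obvious start. But expressed polyPR can escape HA and PR staining in mice that later lose motor neurons, so I could discard a useful model. I'll also sonicate unfixed cord homogenized in RIPA with 2% SDS and inhibitors, spin it, and run a Meso Scale Discovery sandwich immunoassay, capturing and detecting with anti-PR PR32B3 at 2 µg/ml. Wild-type and polyGR lysates will control background and specificity. If only lysate is positive, I'll shortlist the line as expressing, with localization unknown.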